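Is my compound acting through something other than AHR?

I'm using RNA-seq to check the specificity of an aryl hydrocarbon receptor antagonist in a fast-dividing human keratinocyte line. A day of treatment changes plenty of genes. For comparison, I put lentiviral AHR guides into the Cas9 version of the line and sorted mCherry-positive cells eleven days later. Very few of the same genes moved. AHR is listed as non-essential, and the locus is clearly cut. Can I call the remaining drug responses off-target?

Not yet, because your genetic comparison may have been collected after its response ended. Proliferating CRISPR pools sometimes change extensively three to five days after transduction, then look normal by about a week. Cells with working receptor could outgrow the rest, or the nulls could adjust. Neither mCherry sorting, a cut locus nor a non-essential label excludes this.

Redo the knockout arm with RNA taken at day 4 (an essential target would call for day 2). Not every lab sees such fading, and the evidence is slim, so bracket that harvest with days 2, 3, 5 and 7. Include non-targeting and safe-locus cutting controls each time, blot for AHR, and track mCherry against cells without Cas9.

Expect weaker effects than the drug gives. If only 40% of cells are null, a transcript that halves in them falls just 20% overall. Run three individual guides with eight replicates of a few hundred sorted cells, accepting FDR < 0.1 and |log2 fold change| > 0.2.

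Then correlate the drug's fold changes with those from the earliest reproducible knockout signature. Genes that still disagree become candidates for off-target follow-up.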